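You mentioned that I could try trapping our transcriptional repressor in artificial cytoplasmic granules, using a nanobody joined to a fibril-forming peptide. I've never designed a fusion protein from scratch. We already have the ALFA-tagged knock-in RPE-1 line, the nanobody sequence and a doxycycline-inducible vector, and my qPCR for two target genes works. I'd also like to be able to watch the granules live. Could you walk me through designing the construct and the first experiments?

I'd order a synthetic insert encoding the peptide, tetrameric Azami-Green and ALFA nanobody, in that order, separated by flexible linkers of about 15 residues. Short β-sheet peptides such as Y15 can assemble poorly at the extreme C-terminus, and the fluorescent tetramer helps make visible granules, probably by cross-linking fibrils. Include a Kozak sequence and a nuclear export signal to keep it cytoplasmic. Make controls lacking either the peptide or the nanobody.

- Check for granules by transient transfection, since your peptide and cargo may behave differently.
- Establish stable pools, checking your selection first because hTERT RPE-1 often resists puromycin.
- Titrate doxycycline from 0 to 1,000 ng/mL, image live for 24 hours, and choose the lowest dose giving granules.
- Confirm nuclear depletion with an antibody against the repressor, since the nanobody occupies ALFA.
- Run qPCR at 24, 48 and 72 hours, expecting both targets to rise.

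If granules don't form, try tandem peptide copies. If the repressor stays nuclear, induce longer so that the existing pool turns over.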